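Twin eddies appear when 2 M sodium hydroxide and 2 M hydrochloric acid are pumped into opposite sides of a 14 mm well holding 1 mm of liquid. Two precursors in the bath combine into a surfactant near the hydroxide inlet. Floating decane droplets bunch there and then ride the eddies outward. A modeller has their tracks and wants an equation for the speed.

Most people would first balance surface stress against drag, obtaining u ≈ Δγh/(4μL) for depth h, width L and viscosity μ. But dense feeds also create a pressure gradient of order Δρgh/L. Balancing that against drag adds Δρgh³/(48μL), over half a millimetre per second here before dilution. The feeds might therefore drive the eddies alone, possibly through buoyancy.

Before fitting, omit each precursor in turn with both feeds unchanged. Measure circulation speed and bunching separately. Eddies surviving both omissions do not require the surfactant, even if the bunching does.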